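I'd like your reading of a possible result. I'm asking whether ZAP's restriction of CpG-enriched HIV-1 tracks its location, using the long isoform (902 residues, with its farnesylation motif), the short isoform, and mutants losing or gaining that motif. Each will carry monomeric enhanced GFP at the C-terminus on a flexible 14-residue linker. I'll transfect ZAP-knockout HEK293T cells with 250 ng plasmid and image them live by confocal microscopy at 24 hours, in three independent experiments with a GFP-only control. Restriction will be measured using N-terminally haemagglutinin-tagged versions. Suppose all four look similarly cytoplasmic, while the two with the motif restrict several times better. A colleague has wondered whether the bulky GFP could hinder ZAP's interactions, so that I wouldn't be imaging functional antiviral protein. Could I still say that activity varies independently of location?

The comparison takes location from one set of proteins and activity from another, so it holds only if the two tags leave targeting equally intact. The colleague's concern is that GFP might obstruct ZAP's interactions. That is possible, but monomeric GFP on a flexible linker is often tolerated, and here it lies far along the chain from the N-terminal RNA-binding domain. Bulk alone would be a modest reason for doubt.

The position of the tag matters much more. The farnesylation signal is a CaaX motif, which farnesyltransferase recognises only as the last four residues of a protein. The cysteine is modified, the final three residues are removed, and the new terminus is methylated. Adding a linker and GFP makes the motif internal, so essentially none of this occurs, however flexible the linker. The long isoform and the motif-gaining mutant will therefore be unfarnesylated when imaged, just like the other two. Their N-terminally haemagglutinin-tagged counterparts retain a free motif and can be modified normally.

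Using the same GFP tag on all four does not cancel the error, because it removes the very difference under study from two of them. Similar cytoplasmic images are expected even if membrane targeting entirely explains the stronger restriction. Neither the GFP-only control nor repetition would expose this.

The result therefore would not show that activity varies independently of location. The likelier reading is that the two better restrictors are farnesylated and associated with intracellular membranes, and that the GFP fusions lost that targeting. The direct remedy is anti-haemagglutinin immunofluorescence of the constructs used for restriction, with endomembrane markers and ideally membrane fractionation. For live imaging, GFP should move to the N-terminus, leaving CaaX at the very end, and restriction should be confirmed with those same fusions at comparable expression.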